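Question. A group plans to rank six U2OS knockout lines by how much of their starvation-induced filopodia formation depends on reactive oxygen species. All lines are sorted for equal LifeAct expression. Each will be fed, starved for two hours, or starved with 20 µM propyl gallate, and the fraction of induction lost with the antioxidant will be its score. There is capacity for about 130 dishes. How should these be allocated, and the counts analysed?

Model answer. Unequal labelling might ordinarily bias counts between lines, but the sorting addresses that. The allocation depends more on the score, which equates the effect of a scavenger with the loss of a signal. If a scavenger instead converts a poorly active species into a potent one, such a score measures extra stimulation, and no number of replicates will restore its intended meaning.

In ordinary starved U2OS cells, this dose of propyl gallate increases filopodia, probably by imitating superoxide dismutase and supplying more extracellular H₂O₂. A line with an intact pathway should therefore score below zero, while one unable to sense peroxide might score near zero and appear the more dependent. The ranking could be inverted.

The dishes should go to a score based on peroxide removal. Give each line seven conditions: fed, fed with 0.2 mM H₂O₂ for two hours, starved, starved with 60 µg/mL catalase, and propyl gallate added to fed, starved and catalase-treated starved cells. Match the ethanol. Three independent runs then require 126 dishes.

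From the mean counts in each run, calculate (starved − starved with catalase) / (starved − fed), and treat runs as the replicates. Leave lines with negligible induction unranked, and describe the score as dependence on extracellular H₂O₂. Use induction by added peroxide, and cancellation of the propyl gallate increase by catalase, to corroborate each line's result.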